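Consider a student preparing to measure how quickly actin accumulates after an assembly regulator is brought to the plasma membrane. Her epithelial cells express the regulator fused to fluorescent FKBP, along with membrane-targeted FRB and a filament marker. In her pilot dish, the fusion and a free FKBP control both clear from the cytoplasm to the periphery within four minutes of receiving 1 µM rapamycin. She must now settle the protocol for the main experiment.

Rapamycin alone is the appropriate treatment. A reversible latrunculin A pulse becomes useful when free FKBP relocates but the fusion remains bound to actin. In this pilot the two travel together, which shows that retention is not limiting recruitment.

The student should therefore acquire a baseline, add 1 µM rapamycin and image the fusion and actin frequently, with a vehicle dish for comparison. Plotting each channel's edge-to-cytoplasm intensity ratio, and confirming that edge intensity itself rises, will show how soon any actin accumulation follows the regulator's arrival.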